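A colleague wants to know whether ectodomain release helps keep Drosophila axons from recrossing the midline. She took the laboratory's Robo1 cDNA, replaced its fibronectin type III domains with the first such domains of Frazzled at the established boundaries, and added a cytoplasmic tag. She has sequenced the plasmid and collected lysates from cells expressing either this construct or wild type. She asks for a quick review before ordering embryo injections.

Most people would reach for the Frazzled swap first, and here that choice is sound. Trouble arises when the design is carried over to Robo3. In cultured cells, that chimera is still cut and no longer detectably binds RPTP69d, a partner that raises its surface level, so Robo3 needs its own cleavage mapping and binding screen. Her cDNA encodes Robo1, the very receptor this swap makes uncleavable. She should blot her lysates as usual to confirm comparable expression and loss of the cleavage fragment, then order the injections.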